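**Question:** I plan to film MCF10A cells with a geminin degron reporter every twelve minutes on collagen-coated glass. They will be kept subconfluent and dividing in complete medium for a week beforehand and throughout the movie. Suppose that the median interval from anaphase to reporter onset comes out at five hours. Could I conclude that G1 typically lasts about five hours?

**Best answer:** You are converting a marker into an event by rule of thumb, so it matters whether your cells resemble those behind the rule. Outside its home conditions, a calibration can mislead badly. An oxidant dose that bacteria outgrow in broth, for example, can stop every colony on agar.

For this reporter, trouble arises in the first cycle after mitogen starvation, when MCF10A cells show detectable DNA synthesis about an hour after onset. Reading onset as entry then makes S phase seem to begin early.

Your cells, though, will have been dividing in complete medium all week, and you are timing from mitosis. That is the very condition in which onset and replication roughly coincide. So yes, use onset as approximate S-phase entry, apply one detector to every trace, and report a median G1 of about five hours without adding anything.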